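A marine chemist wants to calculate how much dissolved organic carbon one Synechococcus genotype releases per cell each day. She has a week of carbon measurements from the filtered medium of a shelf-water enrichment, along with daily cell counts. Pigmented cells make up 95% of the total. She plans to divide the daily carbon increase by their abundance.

Measured accumulation reflects release minus bacterial consumption, so she needs a bacteria-free clone.

Random drops averaging λ cyanobacteria are empty with probability exp(−λ). At λ = 1, full recovery therefore gives one colony per spot and 37% empty spots, supporting single-cell origin.

Lone cells often need bacteria, yet pour plates probably let contaminants swim to them. She should therefore spot onto a 0.2 µm filter over soft agar containing live helpers, preserving chemical exchange, and dry the spots completely to prevent swimming. After confirming purity by broth and DNA staining, she can remeasure.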